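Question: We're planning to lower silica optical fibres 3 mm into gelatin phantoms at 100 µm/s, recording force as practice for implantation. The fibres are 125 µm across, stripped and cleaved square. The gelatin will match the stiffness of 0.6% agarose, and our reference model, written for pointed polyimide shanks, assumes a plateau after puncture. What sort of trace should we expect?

Best answer: You are carrying a prediction between systems matched only in how they deform while intact. Penetration also depends on how a solid tears and how much it drags on whatever passes through. Equally stiff materials can differ in both, and the shape of the tip can change the tearing altogether.

Your cleaved fibre meets the gel with its entire face. I would therefore suspect that the plateau underestimates your force, and that you could mistake the excess for badly made gelatin.

In short agarose insertions, thin, pointed polyimide tends to run a straight crack with little change in load. Flat ends can generate branching cones and compress the gel, so force rises tens of times faster, sometimes in repeated peaks. Yet even a sharp probe's force can grow fivefold over several millimetres of agar, possibly through friction. Results are mixed between labs, and applying them to silica in gelatin is an extrapolation.

Run pilots to the full 3 mm with ample load cell range, including a pointed shank for comparison. Film the cracks with a dye. DiI at 2 mg/mL in ethanol serves in agarose, but confirm that it stays out of intact gelatin. Record withdrawal too. Cones with little pull on the way out would favour cracking and compression, a straight track with a strong pull would favour friction or adhesion, and you may find both.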